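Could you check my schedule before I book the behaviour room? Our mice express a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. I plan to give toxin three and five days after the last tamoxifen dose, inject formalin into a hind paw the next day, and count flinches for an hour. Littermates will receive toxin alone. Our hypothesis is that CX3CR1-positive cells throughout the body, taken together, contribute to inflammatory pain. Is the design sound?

Yes, it is. Testing this soon after toxin causes trouble when a behavioural change is to be attributed to microglia alone, because dorsal root ganglion macrophages can be lost along with them. Your hypothesis concerns CX3CR1-positive cells as a group. The peripheral members of that group are among your intended targets, so peak depletion is the right time to test.

1. Allocate littermates to the ablation and toxin-only groups, balancing sex and age. Code the animals so that the scorer cannot tell which is which.

2. Induce the receptor in the ablation group. A workable course is four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart.

3. Give both groups toxin at 50 µg/kg three and five days after that course ends. Keep this short gap, because a three-week wait would let recombined blood monocytes be replaced by cells that escape the toxin.

4. Habituate the mice to the observation chambers beforehand. Check their weight and general condition, since a sick mouse may respond less for reasons unrelated to pain.

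5. Inject formalin the day after the second toxin dose, interleaving the groups. Count flinches in five-minute bins for the hour, and total the first and second phases separately.

6. Collect tissue from those same mice when the session ends. Stain dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80, and compare counts with the controls to document what was removed.

7. Compare each phase between groups, and word the conclusion as broadly as the hypothesis. Even if only the second phase falls, that pattern will not identify which population mattered.

Book the room for the day you planned, and report any difference as an effect of depleting CX3CR1-positive cells collectively.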